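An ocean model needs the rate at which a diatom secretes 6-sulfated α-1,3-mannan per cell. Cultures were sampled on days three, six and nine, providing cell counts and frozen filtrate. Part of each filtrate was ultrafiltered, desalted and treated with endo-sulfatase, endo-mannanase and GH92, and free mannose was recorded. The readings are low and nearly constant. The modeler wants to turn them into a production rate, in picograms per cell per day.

Enrich the mannan from the saved filtrate by anion exchange before digesting it or fitting any rate. The reason follows from how a reading arises.

Let C be the culture concentration, V the volume processed and R the fraction recovered. The prepared sample holds a mass m = CVR. If the enzymes convert a fraction f, and the assay responds with sensitivity k, the signal above background is

S = k × f × C × V × R.

A small S implies a small C only when the other factors are known.

Consider f first. Ultrafiltration concentrates possible inhibitors along with the target, and f can be zero even with healthy enzymes. The present readings are therefore inconclusive. To restore conversion, load about 200 mL, wash with 1.35 M NaCl, elute with 2.5 M and desalt. Verify these cuts for your strain and resin by acid-hydrolyzing salt fractions and finding the mannose. Digest using 0.01–0.1 mg/mL of each enzyme in pH 7.5, 10 mM MOPS with 0.5 M NaCl and sea salts.

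Next comes k. The predominant product is mannose-6-sulfate, for which a free-mannose assay has essentially no sensitivity. Remove the sulfate with an exo-acting sulfatase, or switch to PAHBAH. Obtain S by subtracting an undigested control, and use digested pure mannan to convert S into m for the whole eluate.

R comes from putting a known mass through the column and should be around 0.8. Hence

C = m / (R × V).

Preparative yield cannot replace this estimate, since it may fall severalfold short.

The calibration assumes equal f in sample and standard. Evidence on inhibition is limited, so test that equality by spiking mannan into purified sample and buffer, especially for negatives. A lower gain in the sample demands more purification, whereas matching gains make a blank a valid "not detected."

Only then divide the change in C by the time integral of cell density to obtain net secretion per cell per day.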